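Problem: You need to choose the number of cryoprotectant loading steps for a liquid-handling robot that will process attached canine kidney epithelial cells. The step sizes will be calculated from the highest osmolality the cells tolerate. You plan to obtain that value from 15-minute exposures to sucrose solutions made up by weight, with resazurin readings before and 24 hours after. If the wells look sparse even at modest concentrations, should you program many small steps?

Action: Verify the limit before lengthening the program. For attached bovine pulmonary artery endothelial cells, sucrose leaves fewer viable cells than NaCl after 15 minutes at the same calculated osmolality. The picture differs from lab to lab, and kidney cells need their own comparison. If they show a similar gap, your step count would partly reflect the test solute.

On one plate, compare sucrose and NaCl at the proposed limit and one higher level, matched on an osmometer. Include isotonic controls, wash all wells alike, and image before and after washing. Calculate yield by dividing each well's final-to-initial signal ratio by the control ratio.

If yields agree, either solute serves over that range at measured osmolality. If they differ and cells have lifted, first try slower, gentler exchanges. If a gap remains, test both from 500 to 4000 mOsm/kg in steps of 500. Choose a limit below appreciable loss in the worse series. Size each loading step so that the cell's shrinkable volume stays above the fraction given by isotonic osmolality divided by that limit.

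A technician asks, "Will slowing the pipetting definitely get rid of the difference?"

No. The idea that viscous sucrose strips cells is a guess, and gentler handling is an unproven remedy. Try it once if the images show detachment. If the gap stays, program the steps from the more damaging solute and confirm them with a full loading and removal run.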